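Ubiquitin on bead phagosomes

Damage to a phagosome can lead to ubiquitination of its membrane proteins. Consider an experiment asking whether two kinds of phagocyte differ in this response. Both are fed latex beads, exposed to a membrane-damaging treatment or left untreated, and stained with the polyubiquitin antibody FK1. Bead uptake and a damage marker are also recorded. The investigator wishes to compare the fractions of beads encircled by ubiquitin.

A ring is visible only when it outshines its surroundings. Because FK1 also labels cytosol, brightly stained cells may be undercounted even when uptake and damage match.

This possibility is untested for beads, and the guidance comes from Legionella. Wild-type vacuoles are usually readable in intact mouse bone marrow-derived macrophages and U937 cells, at around 55–80% positive. Laboratories disagree about masking in U937, so check your own system.

Begin with intact cells at matched, unsaturated settings. In each cell type, compare a known positive with a negative, such as wild-type and dotA Legionella vacuoles. If they separate clearly, count at least 100 bead phagosomes per replicate, setting the threshold from undamaged ones.

If cytosol conceals the positive control, gently disrupt both cell types in cold, isotonic buffer containing protease and deubiquitinase inhibitors but no detergent. Clear the nuclei, sediment the supernatant onto coated coverslips, fix, and stain. Require a membrane marker around each bead. Verify that negatives stay negative and low-background cells keep their score. A difference that then disappears probably arose from masking.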